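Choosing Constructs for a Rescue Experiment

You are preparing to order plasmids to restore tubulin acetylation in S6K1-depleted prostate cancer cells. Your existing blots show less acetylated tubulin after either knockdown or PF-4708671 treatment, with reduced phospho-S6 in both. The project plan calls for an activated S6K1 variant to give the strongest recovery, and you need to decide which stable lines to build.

Probe the drug-treated lysates for phospho-Thr389 and total S6K1 before ordering anything. PF-4708671 increases phosphorylation at this site while blocking the enzyme, unlike mTORC1-suppressing stress, which reduces both phosphorylation and activity.

Possible cause: Agreement between drug and knockdown looks like proof that catalysis is required. Yet both may remove dephosphorylated, cytoplasmic S6K1, the form proposed to sustain acetylation. An activated variant that mimics Thr389 phosphorylation could then be a poor choice.

Remedy: Build wild-type, kinase-dead, non-phosphorylatable and phosphomimetic lines at comparable expression, plus an empty-vector control. Express each line's acetylated-to-total tubulin ratio relative to that control, with and without stress. Recovery with kinase-dead protein would argue against a need for catalysis. Better recovery with the non-phosphorylatable variant than with the phosphomimetic would support a role for phosphorylation state.

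Further checks: Measure S6K1 in nuclear and cytoplasmic fractions, and allow for S6K2 compensation. Apply the drug to cells lacking S6K1, where a further decrease would suggest another target. The model is tentative and these outcomes are unknown, so keep the full panel.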